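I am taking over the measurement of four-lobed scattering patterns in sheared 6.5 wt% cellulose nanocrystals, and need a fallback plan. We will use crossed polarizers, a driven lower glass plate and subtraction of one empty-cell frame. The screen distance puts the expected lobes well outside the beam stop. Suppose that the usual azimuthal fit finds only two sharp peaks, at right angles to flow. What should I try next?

Most people would move the screen in case the beam stop was hiding the lobes, but our geometry already clears it.

I'm less comfortable with treating the background as constant when a component in the beam rotates. Each part of a window can scatter in its own way. A correction made at one position can leave false features at another, and a fit will seize on them if they outshine the real ones.

Two sharp peaks at 90° and 270° would tempt me to report domains elongated along flow and no four-lobed structure. Yet the plate or optics can generate that pair with nothing loaded, crossed polarizers notwithstanding. Contamination might be responsible, though that hasn't been established. I could be inventing alignment and overlooking faint lobes at once. A longer exposure would brighten the streaks too, and a higher concentration would change the material I'm meant to study.

So my next move will be to empty the cell and photograph it at several lower-plate rotations, and upper-plate ones if possible, without touching the beam, polarizers, exposure or gain. Our single frame could easily miss a streak. If the blanks show any, I'll clean the optics or find a clear plate position and remeasure. Persistent artifacts get a fixed mask, sized from the blanks, with its pixels left out of the fit.

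Then I'll redo the azimuthal profile in one q band. I'll quote angles only if all four peaks are reproducible, lie in pairs about 180° apart, and stay put when I vary the mask width a little. Otherwise I'll record the lobes as unresolved.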